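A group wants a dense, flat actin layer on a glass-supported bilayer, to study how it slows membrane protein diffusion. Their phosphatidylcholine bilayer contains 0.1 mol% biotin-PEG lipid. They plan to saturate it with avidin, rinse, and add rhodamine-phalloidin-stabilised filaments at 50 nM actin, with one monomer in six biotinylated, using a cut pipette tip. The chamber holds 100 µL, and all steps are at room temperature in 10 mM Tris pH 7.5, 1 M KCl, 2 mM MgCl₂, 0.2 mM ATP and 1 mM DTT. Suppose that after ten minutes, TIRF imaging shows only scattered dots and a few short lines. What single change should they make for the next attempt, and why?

TIRF shows rhodamine within roughly a hundred nanometres of the glass, so a dot need not be a short filament. It could be a fragment, or a long filament tethered at one spot with the rest waving above the illuminated zone.

Fragmentation seems unlikely to dominate with a cut tip. Although 50 nM is below the usual critical concentration, phalloidin should suppress depolymerisation over ten minutes. Bleaching would dim whole filaments, and a layer too dense to resolve would glow throughout, so neither fits well.

Could there simply be too little actin? At about 370 subunits per micron, and with diffusion supplying the nearest ten microns or so, I estimate around a micron of filament arriving per square micron. Efficient capture would give obvious lines everywhere. Anchors also look sufficient, since 0.1 mol% provides over a thousand biotins per square micron, and the filaments carry one every sixteen nanometres or so. Rinsing should have removed free avidin that could block them.

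So I suspect that filaments arrive but rarely lie against the surface long enough to attach along their length. Avidin is positively charged at pH 7.5 and actin is negative, which should help hold a filament close while successive biotins find their pockets. In 1 M KCl, however, the screening length is about 0.3 nanometres, and that attraction largely disappears. The biotin bond tolerates salt once formed, but that says little about how readily a stiff filament forms it. Adding more actin would probably just add more poorly attached filaments.

I would lower the KCl to 50 mM for the actin binding step and keep everything else the same, expecting filaments to be drawn onto the avidin and fasten down flat. As one check, they should focus above the bilayer in epifluorescence to see whether any remaining dots have waving tails. I am moderately confident in this change, though the mechanism remains an inference.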